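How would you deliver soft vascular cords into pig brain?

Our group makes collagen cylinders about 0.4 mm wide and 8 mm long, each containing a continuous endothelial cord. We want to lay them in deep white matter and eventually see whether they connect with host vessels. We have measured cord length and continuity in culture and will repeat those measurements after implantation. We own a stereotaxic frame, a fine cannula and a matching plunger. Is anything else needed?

Add a sealed, pre-slit sleeve over the loaded cannula, and rip it open only at the target. Otherwise brain tissue can travel up the bore as you advance and shorten the cord against the plunger, however gently you release it afterwards.

Make the sleeve from snug, thin polyurethane tubing. It should protrude above the skull at full depth and have room to slide upward. Weld the end with a bag sealer, leave 0.5 mm of weld, and put three axial cuts through it for venting and tearing. In a gel block, confirm that it holds during insertion and opens with little force.

In surgery, advance the cannula in its sterile sleeve through opened dura. Fix it at depth and tug the sleeve upward to expose the tip. Anchor the plunger on a separate arm, then back out cannula and sleeve.

This rests on limited observations of rat neural grafts, and it widens the track. Verify it for your cords by collecting tissue immediately and comparing labelled, cleared 2 mm slabs with your culture measurements.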